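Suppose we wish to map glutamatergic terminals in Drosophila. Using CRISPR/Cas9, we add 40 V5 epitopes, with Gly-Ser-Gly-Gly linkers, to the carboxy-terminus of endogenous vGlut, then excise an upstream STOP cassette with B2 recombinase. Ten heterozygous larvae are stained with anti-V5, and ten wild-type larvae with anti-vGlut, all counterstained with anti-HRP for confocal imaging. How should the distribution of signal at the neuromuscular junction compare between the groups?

Let's list what separates our two groups: the tag, the number of alleles we can see, and the primary antibody. We want to know whether any of these moves the signal or only changes its brightness.

We can start with the tag. Forty repeats of about 18 residues add roughly 70 kDa, about as much as vGlut itself, so we might worry about sorting to synaptic vesicles. However, the carboxy-terminus faces the cytoplasm, the native sequence is retained, and the repeats form a flexible, hydrophilic chain with little reason to aggregate. Expression also remains under endogenous control. To change the map, the tag would have to strand much of the protein in cell bodies or axons, which seems unlikely. The untagged allele could preserve function despite such a defect, but anti-V5 sees only the tagged product, so we would notice it.

Next comes detection. Anti-V5 sees one allele carrying many epitopes, whereas anti-vGlut sees both alleles with different affinity. Dividing by anti-HRP will not cancel that difference, because HRP staining reports neuronal membrane. We should therefore set each exposure below saturation, since an overly bright V5 signal could make boutons look larger and faint axonal protein look like mislocalisation.

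Finally, anti-vGlut sees every glutamatergic terminal, while V5 appears only where the STOP cassette was removed. Germline excision makes the populations equivalent. With a restricted B2 driver, we compare only the neurons it covers.

So we expect essentially the same distribution in both groups. Signal should concentrate in the presynaptic boutons, most obviously types Ib and Is, within the HRP outline, with little in the connecting axons and no specific muscle staining. V5 may well be brighter, but we should not read that as more transporter.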